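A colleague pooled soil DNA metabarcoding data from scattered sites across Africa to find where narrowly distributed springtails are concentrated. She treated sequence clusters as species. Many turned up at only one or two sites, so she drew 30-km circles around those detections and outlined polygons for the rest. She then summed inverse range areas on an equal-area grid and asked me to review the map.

The usual 1/A weight turns sampled sites into hotspots, because a circle around one detection usually understates the range area A. She should keep every cluster and sum 1/(A + 60,000 km²) instead. The constant is deliberately about twenty circles in area, since it must reach the range sizes these animals might really have. That value is an unvalidated starting point, so she should compare widely spaced constants from 0 to 120,000 km² and take the smallest at which specks around soil samples largely fade while small, well-documented centers remain.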